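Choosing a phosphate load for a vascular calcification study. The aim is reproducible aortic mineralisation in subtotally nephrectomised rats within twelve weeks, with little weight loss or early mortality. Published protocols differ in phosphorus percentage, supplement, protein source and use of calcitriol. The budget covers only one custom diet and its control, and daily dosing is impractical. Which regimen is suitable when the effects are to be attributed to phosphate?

I would use a purified, casein-based diet with 1.2% total phosphorus and 0.6% calcium, against the same base at 0.5% phosphorus, without calcitriol. Casein avoids poorly available grain phytate, while calcitriol promotes calcification itself and would complicate attribution.

- Keep protein near 20% and count its phosphorus in the total. Supplement with mixed sodium and potassium phosphates, matching both cations in the control. Keep magnesium and vitamin D identical, and have both diets analysed.
- Blend dibasic and monobasic salts until both diets have the same pH in water slurries. Monobasic salts alone add acid, which remnant kidneys excrete poorly. How much this affects the outcome is uncertain, and equal food pH does not guarantee equal acid load, so check blood bicarbonate and urine pH.
- Use male rats with two-stage five-sixths nephrectomy. Allow two weeks of recovery, then randomise by plasma creatinine, giving both diets to nephrectomised animals.
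- Introduce the load over a week, weigh twice weekly and agree humane endpoints. Pair-feed if intake diverges.
- Measure aortic calcium per dry weight, with von Kossa staining to confirm medial deposits. Include the arch and abdominal aorta, since lesions are patchy.

Calcification at twelve weeks remains variable without calcitriol, and depends heavily on the severity of renal failure. Allow roughly 12 to 15 rats per group and examine a small advance cohort. If lesions are sparse, extending to sixteen weeks or longer is cleanest. If the deadline is fixed, give both groups calcitriol three times weekly, monitor calcium, and interpret the result as phosphate's effect under calcitriol treatment. Adenine is faster but causes substantial weight loss.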